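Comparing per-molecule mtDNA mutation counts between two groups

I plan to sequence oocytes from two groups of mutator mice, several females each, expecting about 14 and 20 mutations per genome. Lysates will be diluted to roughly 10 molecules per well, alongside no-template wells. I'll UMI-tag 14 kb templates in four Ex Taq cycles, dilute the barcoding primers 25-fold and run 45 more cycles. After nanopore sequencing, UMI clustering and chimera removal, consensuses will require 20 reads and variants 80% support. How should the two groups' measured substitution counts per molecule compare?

The true signal comes first. A 14 kb template covers about 86% of the 16.3 kb mouse mitochondrial genome, so if the expected mutations are substitutions spread fairly evenly, the groups should carry about 12 and 17 per template.

The main risk is polymerase error during tagging. A consensus removes errors that arise after a UMI family is founded, but retains those already present in its founder. With four tagging cycles, a founder can be a few copying steps from the original. At a rough Ex Taq error rate of two to five per 100,000 bases, each step adds about 0.3 to 0.7 substitutions, giving perhaps one or two per consensus. That is appreciable, but it falls equally on both groups. Erasing the difference would require about five extra errors specifically in the lower group.

A second risk is that diluted barcoding primers remain available and attach new UMIs during the 45 later cycles, fixing further errors into new families. However, they compete poorly with the amplification primers, and families founded late should be too small to reach 20 reads. Those founded early enough to pass carry only a few additional copying steps. Retagging can make UMI counts overstate the number of original molecules, but should add only modest, shared background to mutations per consensus.

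Nanopore errors are less troubling, since random miscalls will rarely reach 80% support across 20 reads. That threshold may lose a few real variants in difficult contexts, in similar proportion for both groups.

The group expected to carry 20 mutations should therefore measure clearly higher, at roughly 18 to 19 substitutions per molecule against 13 to 14. The difference of about five should survive, while shared background slightly compresses the ratio from 1.43 to roughly 1.35 to 1.4. The comparison is sound, although absolute counts will include some polymerase error.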